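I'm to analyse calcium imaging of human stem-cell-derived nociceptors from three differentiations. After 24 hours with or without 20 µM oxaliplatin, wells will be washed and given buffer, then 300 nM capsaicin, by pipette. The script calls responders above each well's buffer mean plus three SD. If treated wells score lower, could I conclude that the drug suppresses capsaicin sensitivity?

Everything gets judged against a step presumed harmless. An active control eats into an effect, and can even flip its sign. I remember CLR03, a supposedly inactive analogue whose unexplained toxicity to fibroblasts makes the real inhibitor look weak beside it.

My equivalent is the squirt of buffer, which can excite oxaliplatin-treated neurons mechanically. Their cutoff would rise, so I might report suppression in cells that are actually sensitised.

Before concluding anything, I need to cap that cutoff. I'll fix one value above pooled untreated buffer noise and below clear capsaicin peaks. Each well gets its own mean plus three SD or that value, whichever is smaller. Cells whose buffer response beats the fixed value get counted separately as mechanical responders.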